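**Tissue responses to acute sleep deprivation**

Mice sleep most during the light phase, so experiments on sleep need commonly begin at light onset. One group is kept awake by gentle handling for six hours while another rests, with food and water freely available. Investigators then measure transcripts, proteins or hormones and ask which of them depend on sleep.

Most investigators begin by comparing the two groups, perhaps pair-feeding them for rigor. Yet deprived mice can eat as much as controls and still lose approximately 5% of body weight, allowing hunger responses to pass for sleep responses. Intake can also more than double. The evidence is limited and varies by laboratory, so a local pilot must guide the design.

Measure consumption, allowing for spilled food, and weigh animals at collection time on two baseline days and after treatment. Percentage change is 100 × (final weight − baseline mean) / baseline mean.

When consumption increases, match it or withhold food from both groups. Increased consumption does not rule out a deficit.

When weight decreases, add an undisturbed group fasted over the same interval. Adjust the restriction until losses agree, verify sleep, and harvest all groups at the same circadian time before any refeeding. Consider also supplementing deprived animals, confirming stable weight and including diet-matched sleepers.

The best candidates for sleep dependence distinguish deprived mice from both fed and fasted sleepers and survive supplementation. Responses shared with fasting may reflect metabolism.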